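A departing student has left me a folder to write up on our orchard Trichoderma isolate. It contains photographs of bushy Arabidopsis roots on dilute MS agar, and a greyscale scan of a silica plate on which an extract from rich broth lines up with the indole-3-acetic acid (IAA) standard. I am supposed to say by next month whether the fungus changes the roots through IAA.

A band like this comes from whatever the fungus made in broth that travels as far as IAA. Those bushy roots could develop without detectable fungal auxin, since even real producers can test negative in dilute MS with tryptophan. So I'll extract parallel broth and liquid MS cultures, each with and without 10 mM tryptophan. I'll believe a band only if its position and colour match, tryptophan boosts it, and the extract switches on DR5::GUS seedlings. Success in broth alone would leave the IAA explanation unsupported, though still possible.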